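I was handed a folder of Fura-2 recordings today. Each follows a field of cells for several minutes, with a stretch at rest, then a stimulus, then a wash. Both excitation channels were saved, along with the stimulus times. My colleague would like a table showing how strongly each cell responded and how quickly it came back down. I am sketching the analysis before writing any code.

Could I just take 340/380 and subtract the starting value? That assumes both channels fade in step, and they need not. If the ratio slides downward, I will report low peaks and flattering recovery speeds. Weak, late responses would be especially distorted.

So I need the drift first. Joining the beginning of the trace to its end is tempting, but the cells may still hold extra calcium at the end. Only the pre-stimulus stretch can be trusted as rest, provided it is quiet and reasonably long.

I will register the images, remove background, and fit a·exp(−bt) to that stretch of the ratio averaged across cells, leaving the sign of b free. Multiplying each whole trace by exp(bt) then undoes the extrapolated trend. After that I can subtract each cell's resting mean, with two-standard-deviation outliers dropped, find the peak A at tp, and fit A·exp[−(t − tp)/τ].

What would convince me it worked? Nonresponders should lie flat to the finish, and A and τ should barely move when I nudge b within its error.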